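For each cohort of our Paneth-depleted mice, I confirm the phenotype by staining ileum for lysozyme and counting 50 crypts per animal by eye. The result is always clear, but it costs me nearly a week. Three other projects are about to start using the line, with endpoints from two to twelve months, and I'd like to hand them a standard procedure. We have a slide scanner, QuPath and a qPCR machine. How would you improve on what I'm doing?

I'd make qPCR the routine check and keep scanned histology for a subset. I'd also add markers for the other secretory lineages, because lysozyme alone tells you nothing about whether the loss stays confined to Paneth cells. If your line deletes Atoh1 with Defa4-Cre, it can be Paneth-specific at two months but lose small intestinal goblet and enteroendocrine cells by about six, while the colon is spared. The onset is uncertain, so validate at each age of use.

From every mouse, take 1 cm of ileum at a fixed distance from the caecum for RNA, avoiding Peyer's patches, and fix the adjacent segment overnight as a Swiss roll. Run Lyz1 and Mmp7 for Paneth cells, Muc2 or Tff3 for goblet cells, Chga for enteroendocrine cells, Vil1 for epithelial content and two reference genes. Compare with age-matched Cre-negative littermates on the same treatment. That should take about two days per cohort.

For three or four mice per genotype at each endpoint, plus any with odd qPCR results, stain for lysozyme and chromogranin A and with Alcian blue, then scan. In QuPath, outline the crypt zone and batch-run a saved pixel thresholder to get lysozyme-positive area per millimetre of gut, which is more robust than segmenting tightly packed cells. Include a control section in every staining run, and look over each roll for patches of escaping crypts or missing goblet cells, which qPCR averages away.

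Before handing it over, test the QuPath script on slides you've already counted, and run both methods on one cohort to set pass criteria. A reasonable starting point is at least 90% loss of Paneth markers, with the other lineages within about twofold of controls. Check your oldest available mice now, before anyone commits to a twelve-month study. If other lineages are depleted, Paneth-specific questions need an earlier, validated endpoint or Cre-activated diphtheria toxin A ablation, which kills recombined cells and so shouldn't leave mutant crypts.

Projects involving inflammation or infection should keep histology for every animal, since these can change Paneth transcripts independently of cell number. Add MMP7 staining there, and check granules on an H&E, as lost lysozyme staining needn't mean lost cells.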